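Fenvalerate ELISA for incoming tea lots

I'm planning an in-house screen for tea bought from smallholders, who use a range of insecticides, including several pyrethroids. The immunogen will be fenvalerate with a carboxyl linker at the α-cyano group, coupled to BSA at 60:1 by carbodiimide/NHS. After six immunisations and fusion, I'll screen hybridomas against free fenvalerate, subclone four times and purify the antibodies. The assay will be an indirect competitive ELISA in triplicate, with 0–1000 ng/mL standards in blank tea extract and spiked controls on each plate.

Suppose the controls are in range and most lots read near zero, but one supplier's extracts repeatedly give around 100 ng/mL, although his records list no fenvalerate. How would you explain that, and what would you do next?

With several pyrethroids in use, cross-reaction is the first thing to weigh. Cypermethrin, deltamethrin and permethrin share fenvalerate's phenoxybenzyl group, but they have a dihalovinyl cyclopropane where it has chlorophenyl and isopropyl groups. Your central linker leaves that distinctive end exposed, so a monoclonal selected against free fenvalerate will probably bind them weakly. At an illustrative 1% cross-reactivity, your reading would require about 10,000 ng/mL of another pyrethroid. A clone recognising mainly the shared end is possible, but less likely.

His tea could also inhibit binding through unusually high polyphenol content. However, your standards are in tea extract and the other lots read near zero, so this would need a markedly different tea or process.

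The likeliest explanation is that his tea really contains fenvalerate, or its active isomer esfenvalerate, which his records might list under a trade name. Drift, mislabelled products or bought-in leaf could also explain it. Hold the lots and confirm by GC-MS/MS with a pyrethroid panel before rejecting them. Meanwhile, check that his extract dilutes in parallel with the standards, and run the other pyrethroids as part of routine validation. Convert the result to mg/kg for comparison with your residue limit, then trace the source with him.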